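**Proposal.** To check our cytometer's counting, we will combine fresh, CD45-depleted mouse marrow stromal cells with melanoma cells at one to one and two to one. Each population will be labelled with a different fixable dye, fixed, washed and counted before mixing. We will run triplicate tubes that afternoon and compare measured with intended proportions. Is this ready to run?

**Review.** Dye loss on fixation is the obvious worry, but you have chosen fixable dyes.

Using only high proportions of one cell type also caught my eye, since a biological effect can fade as the dose climbs. In co-injected mice, these stromal cells can curb melanoma at one per ten tumor cells, yet do little or nothing at your ratios. The reason is unknown and reports conflict, so a growth study should check the low dose first.

That problem needs a growing tumor whose response can be missed. Your cells are dead before they meet, and you are only counting them. Go ahead with both ratios in triplicate, and compare the measured stromal fractions with one half and two thirds.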